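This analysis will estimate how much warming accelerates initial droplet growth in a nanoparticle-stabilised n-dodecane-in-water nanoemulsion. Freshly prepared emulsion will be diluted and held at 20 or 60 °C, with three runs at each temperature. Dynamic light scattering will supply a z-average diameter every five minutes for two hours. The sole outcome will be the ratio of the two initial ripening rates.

The z-average will be the primary measure. It can miss coarsening over weeks of storage, when analytical centrifugation is needed, but it follows ripening in fresh, diluted samples for about two and a half hours. Our runs end within that window and make no claim about storage. Diameters will be calculated using the viscosity of water at each temperature. For each run, we will plot the cubed radius against time, check linearity and fit the slope. We will report the mean slope at 60 °C divided by that at 20 °C.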